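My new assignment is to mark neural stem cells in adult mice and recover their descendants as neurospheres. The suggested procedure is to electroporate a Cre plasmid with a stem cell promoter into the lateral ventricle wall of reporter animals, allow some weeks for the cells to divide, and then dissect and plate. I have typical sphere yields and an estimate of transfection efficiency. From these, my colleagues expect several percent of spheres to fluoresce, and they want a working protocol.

That forecast assumes that sphere-forming cells take up plasmid as readily as their neighbors. However, the route seems to choose the cell type. Most labeled cells sit at the ventricular surface, most express FoxJ1, and few resemble B1 astrocytes. I should expect essentially no labeled spheres with GFAP, Nestin or CAG promoters, even after eight weeks. These cells do make occasional neurons, so seeing labeled neurons would not reassure me.

My main decision is therefore to use tamoxifen in GFAP-CreERT2 reporter mice, at the cost of also labeling deeper astrocytes. If our question turns out to concern culture alone, I can transfect sphere cells directly. I will keep electroporation for questions about ventricle-contacting cells.

Next I will try about three mice per method, with tamoxifen as my positive control. I will section parallel electroporated brains so that I can distinguish a true negative from failed delivery. This is worth doing because the evidence covers only small groups of young adults and a single protocol.

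Before plating, I will write down a minimum sphere size and make a separate column for small clusters. Electroporated cells stall at 5-10 cells, and their clusters are most numerous around two weeks before fading by four. Extra feeding, FGF2 or LIF is unlikely to help. I will then passage anything that looks positive, since those clusters do not self-renew.

Finally, I will take p as the labeled fraction of full-sized spheres and calculate mice needed as desired labeled spheres / (p × spheres per mouse). With no positives among N spheres, my approximate 95% upper bound is 3/N, ignoring differences between animals. That outcome calls for changing methods, although it cannot exclude rare late contributions. I will not carry this reasoning over to embryos, neonates, viral delivery or spinal cord.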